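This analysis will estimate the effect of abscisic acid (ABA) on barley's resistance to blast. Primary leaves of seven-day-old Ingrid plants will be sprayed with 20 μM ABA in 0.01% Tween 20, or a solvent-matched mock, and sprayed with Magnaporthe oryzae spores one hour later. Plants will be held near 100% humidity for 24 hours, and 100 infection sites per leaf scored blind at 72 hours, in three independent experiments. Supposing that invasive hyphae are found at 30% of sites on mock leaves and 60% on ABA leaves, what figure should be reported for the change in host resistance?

The score reflects both fungal attack and host defence, so the main question is whether ABA remaining on the leaf could help the fungus directly. At 20 μM, the spray contains about 5 ng of ABA per microlitre. Uptake through the cuticle is probably incomplete after an hour, and a similar volume of inoculum could redissolve the residue to roughly 5–20 μM. The spores are therefore likely to meet it.

Exposure must, however, affect a step that limits invasion. The most plausible direct effect is faster germination or appressorium formation. On a wet, hydrophobic barley leaf, healthy spores germinate within a few hours, and roughly 80–90% ordinarily form appressoria within the humid period. Raising that to 100% gives only a 1.1- to 1.25-fold gain, against the twofold gain observed. Scoring established infection sites also largely removes differences in germination. Penetration begins at roughly 24 hours, so a head start of a few hours should matter little by 72. To explain the whole result, ABA would have to double the success of already formed appressoria without acting on the plant. That is not excluded, but it is less likely than suppression of defence by an active dose of a plant hormone.

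The opposite concern is that one hour is too short for the host to respond. However, the relevant interval runs until penetration, giving about a day for uptake and signalling, while ABA responses begin within minutes to hours.

The figure to report is a rise in invaded sites from 30% to 60%, which is 30 percentage points or twofold, most reasonably read as reduced host resistance. Equivalently, sites where invasion failed fell from 70% to 40%, a relative drop of about 43%. This describes resistance to early invasion under this treatment, rather than whole-plant disease severity.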